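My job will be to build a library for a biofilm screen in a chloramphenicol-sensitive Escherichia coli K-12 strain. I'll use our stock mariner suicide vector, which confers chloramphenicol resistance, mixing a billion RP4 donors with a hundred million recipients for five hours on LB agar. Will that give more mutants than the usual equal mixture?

Background resistance needn't trouble me, since the recipient is sensitive to the drug and I'll counterselect the resistant donors.

I am, however, supplying one partner in large excess, and beyond some level a surplus often obstructs the job it was meant to do. In yeast, too much of the receptor that sends a tagged protein for destruction can leave more of it intact, possibly by keeping target and machinery apart.

My surplus is donors, and I could well get fewer mutants, even with a healthy edited fraction among survivors.

The specific trouble is that our vector lacks RP4's entry exclusion. Recipients keep being mated, which can kill them at this ratio and duration. Expressing trbK from the incoming DNA protects them, so I'll put it inside the transposon with a promoter and ribosome-binding site. I'll compare old and new vectors at 1:1 and 10:1 in triplicate, check survival against recipients alone, and choose by total mutants per mating.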